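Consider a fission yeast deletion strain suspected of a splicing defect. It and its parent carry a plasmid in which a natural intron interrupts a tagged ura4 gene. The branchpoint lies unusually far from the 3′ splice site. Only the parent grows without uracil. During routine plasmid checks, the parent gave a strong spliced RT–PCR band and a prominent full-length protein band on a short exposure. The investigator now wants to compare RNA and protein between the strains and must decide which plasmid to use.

Use the plasmid already in hand. A change of reporter is needed when wild type splices just enough to grow but too little to give a clear band. The mutant's loss then has no room to show, and molecular assays require a more efficiently spliced construct. Here the parent yields plenty of both products, so a reduction will be visible. The long spacing does not override that measurement, since RNA folding may bring distant sites together.

Grow independent transformants of both strains with uracil, maintaining the plasmid through its separate marker. Perform RT–PCR with primers flanking the intron, including reactions without reverse transcriptase. Blot equal amounts of protein, and probe for the tag and a loading control. Run an efficiently spliced construct alongside to check detection.

Less spliced RNA, relatively more unspliced RNA and less full-length protein in the deletion strain would support a splicing defect. If both strains give equally strong, unsaturated bands, take that result seriously and consider other causes of the growth failure.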